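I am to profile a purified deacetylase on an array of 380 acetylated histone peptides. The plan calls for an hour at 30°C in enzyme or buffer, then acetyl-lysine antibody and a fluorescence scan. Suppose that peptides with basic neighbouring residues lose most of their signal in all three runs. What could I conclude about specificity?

I would be comparing a complete preparation with nothing, then crediting one of its properties. Any effect of the material itself would be counted in. Lipid-protein disks that deliver growth signals pose this problem: even empty ones can expand blood progenitor cultures, and nobody knows why.

My protein is the vehicle for its active site. If it sticks to basic peptides and obstructs the antibody, I would mistake a binding preference for a substrate motif. On phosphopeptide arrays, inactive phosphatase can outscore active enzyme, for uncertain reasons. For a deacetylase, I have only a suspicion.

Still, I could conclude only that staining fell, which doesn't establish removal of the modification. Before naming substrates, I'll run equally concentrated catalytic mutant and probe the slides for retained deacetylase. I'll also follow soluble hits, a non-hit and a known substrate by HPLC. Real substrates should accumulate deacetylated product, whether or not the mutant also dims their spots.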